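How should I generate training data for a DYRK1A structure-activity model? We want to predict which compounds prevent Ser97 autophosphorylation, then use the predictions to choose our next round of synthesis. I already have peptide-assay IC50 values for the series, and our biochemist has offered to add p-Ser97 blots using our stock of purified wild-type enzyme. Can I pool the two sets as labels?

Keep them separate, and change the enzyme before anyone runs those blots. Ser97 is modified by a folding intermediate. A compound selective for that state may look over a hundred times weaker against peptide, so your model would learn to reject the molecules you want.

Your mature stock can't supply the right labels, even after phosphatase treatment, because it won't redo the reaction. Ask your biochemist to express DYRK1A Y319E (Y319D also works) in E. coli for 24 hours at 6 °C and purify it cold. Low temperature keeps starting p-Ser97 down, and the mutation imitates the tyrosine phosphorylation that seems to precede it. You need both, since cold-expressed wild type gains no signal. Avoid acidic Tyr321 mutants, which aggregate.

Once the batch shows an ATP response, preincubate it with each dilution and react for two hours at 37 °C. Hold ATP at 100 µM, as 1 mM can weaken inhibition. Calculate (compound signal − no-ATP signal)/(vehicle signal − no-ATP signal), fit four-parameter logistic curves, and train on those IC50 values.

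The mutant is probably only a partial stand-in, so check leading compounds on wild type, dosing cells before induction, before committing to synthesis.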